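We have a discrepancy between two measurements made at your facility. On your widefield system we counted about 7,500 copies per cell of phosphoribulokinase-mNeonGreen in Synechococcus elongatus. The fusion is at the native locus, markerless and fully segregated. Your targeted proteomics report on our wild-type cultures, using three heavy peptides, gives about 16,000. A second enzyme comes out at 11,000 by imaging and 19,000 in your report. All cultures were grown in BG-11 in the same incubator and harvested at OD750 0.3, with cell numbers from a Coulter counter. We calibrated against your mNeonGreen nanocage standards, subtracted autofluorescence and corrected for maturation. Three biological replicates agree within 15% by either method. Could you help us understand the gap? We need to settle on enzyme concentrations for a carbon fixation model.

My best bet is that both measurements are right and the tagged strains contain less enzyme, so I would use the proteomics values. In Synechococcus elongatus, a C-terminal mNeonGreen tag can roughly halve a protein's abundance, even in a markerless, fully segregated strain, possibly because the fusion is degraded faster. Calibration and maturation corrections cannot recover protein that is not there. Your ratios (0.47 and 0.58) fit well, but the loss may not apply to every protein, and your comparison changes both strain and method.

The next suspect is calibration: unless the nanocages were imaged inside Synechococcus, they miss its cytoplasmic conditions and light absorption by its pigments. Third, the proteomics could read high if the Coulter counter misses small cells or counts pairs as one, or if the heavy peptide stocks are below their nominal concentration.

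The quickest test is to send us both tagged strains alongside wild type, in triplicate, and image aliquots of the same cultures. We can use the same peptides, provided none spans the tagged terminus. Compare strains relative to total protein, since a binding partner such as Gap2 can fall along with tagged phosphoribulokinase and would hide the loss if used as a reference.

If tagged phosphoribulokinase comes out near 7,500, both methods are right and the tag lowers abundance. Use the wild-type values, divide future imaging counts by each enzyme's tagged-to-wild-type ratio, and try the other terminus if you need a better reporter. If it stays near 16,000, the gap lies in measurement. Check the Coulter counts in a counting chamber, scoring dividing cells as your segmentation does, and ask us to verify the peptide stocks by amino acid analysis. If those hold, express the nanocages in Synechococcus, or compare lysate fluorescence with purified mNeonGreen spiked into wild-type lysate. Also confirm that you capture out-of-focus light equally for cells and cages. An intermediate result would implicate both strain and measurement.

Meanwhile, model 16,000 and 19,000 copies, with the imaging values as lower bounds in a sensitivity analysis. These correspond to about 27 and 32 µM in a 1 fL cell, so divide by your measured volume in femtolitres. They count subunits, and phosphoribulokinase is inhibited in the CP12 complex in darkness or low light, so give the active fraction its own parameter. Take fixation rates from wild type too, since flux may differ in the tagged strains.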